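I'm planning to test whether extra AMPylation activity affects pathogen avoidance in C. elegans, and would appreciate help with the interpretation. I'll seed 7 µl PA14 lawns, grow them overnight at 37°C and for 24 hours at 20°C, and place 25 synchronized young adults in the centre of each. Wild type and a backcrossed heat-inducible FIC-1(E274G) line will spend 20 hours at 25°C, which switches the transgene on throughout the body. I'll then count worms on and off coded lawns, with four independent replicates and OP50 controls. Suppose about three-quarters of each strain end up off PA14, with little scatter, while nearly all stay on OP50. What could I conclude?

The comparison depends on whether the strains differ in anything besides FIC-1 activity that could hide an effect. Temperature is one candidate, since 25°C influences both PA14 virulence and worm behaviour. However, both strains receive the same treatment, and this is an ordinary temperature for PA14 assays, so its direct effects should largely cancel. Backcrossing likewise limits background differences. Any remaining difference would have to offset an AMPylation effect almost exactly to produce matching scores, which is unlikely.

Sickness need not cancel, because only one strain makes the overactive enzyme. Sluggish worms might fail to leave, while worms that feed poorly might wander off any food. Yet the transgenic animals start in the centre and leave PA14 as often as wild type, while staying on OP50. A defect large enough to matter would probably disturb one of those results. A mild locomotor change could go unnoticed, but would count for little on such a small lawn over so many hours.

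Timing is the other consideration. If induction begins when the worms go onto the lawns, the enzyme accumulates while avoidance develops, and a single late count could miss a difference in how quickly they leave. Still, lawn occupancy reflects continual leaving and returning, so a strong, sustained change should show by 20 hours. At about 75% off the lawn, there is also room to see either an increase or a decrease.

The supported conclusion is that both strains avoid PA14 specifically, and that body-wide induction of FIC-1(E274G) has no appreciable effect on avoidance at this endpoint under these conditions. With little scatter, that is an informative negative result, and the confidence interval on the strain difference will show how large an effect is excluded. It does not establish that the speed of avoidance is identical, or that endogenous AMPylation is unnecessary, which would require a fic-1 loss-of-function strain.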